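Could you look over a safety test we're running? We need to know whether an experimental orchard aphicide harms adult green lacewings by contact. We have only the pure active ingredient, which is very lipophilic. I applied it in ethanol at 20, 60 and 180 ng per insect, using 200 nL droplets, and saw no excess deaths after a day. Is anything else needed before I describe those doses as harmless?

Yes, repeat them with a trace of surfactant first. A compound can dissolve perfectly in ethanol yet barely act through the cuticle. That can understate toxicity by upwards of tenfold, and the eventual orchard product will probably contain adjuvants.

1. Dilute 1% (v/v) Tween-80 in ethanol a hundredfold with more ethanol, giving 0.01%.
2. Prepare the aphicide at 0.9, 0.3 and 0.1 mg/mL entirely in that mixture. Your usual droplet will then deliver the original doses.
3. Treat controls with the same mixture, and repeat the ethanol series with its own controls on the same day. Aim for three cohorts of about ten adults per dose.
4. At 24 hours, calculate (T − C)/(1 − C) from the treated and matching control proportions dead. Control losses should remain below 10%.

If deaths emerge only with Tween-80, the apparent safety came from poor delivery. I can't promise an effect in lacewings, because the evidence is sparse and largely from psyllids, which is why you need both series. Name the vehicle in whatever conclusion you report.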